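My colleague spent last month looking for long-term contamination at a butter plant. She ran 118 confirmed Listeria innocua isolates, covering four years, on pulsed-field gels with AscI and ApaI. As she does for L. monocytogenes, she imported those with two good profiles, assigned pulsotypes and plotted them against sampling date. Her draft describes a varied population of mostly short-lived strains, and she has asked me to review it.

The conclusion is premature, because her import rule may have removed the residents. ApaI failure can affect every member of an L. innocua clone, however abundant or long-lived.

She should restore all isolates with readable AscI patterns and recluster on that enzyme. Failed ApaI digests need one fresh-plug repeat with an ApaI-positive control. Where the control and the plug's AscI digest succeed but ApaI fails again, she should assign a pulsotype combining the AscI pattern with "ApaI non-typeable". She can then redraw the timeline, marking these groups and checking representatives by sequencing.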